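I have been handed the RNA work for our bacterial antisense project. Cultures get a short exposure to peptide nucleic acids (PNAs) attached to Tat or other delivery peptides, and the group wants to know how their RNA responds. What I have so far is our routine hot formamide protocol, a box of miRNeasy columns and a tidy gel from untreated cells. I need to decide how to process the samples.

Where an rRNA band runs can depend on the treatment and the extraction together. Cells exposed to Tat-PNA and lysed in hot formamide can yield 23S and 16S at distinctly wrong apparent sizes, even with a scrambled PNA. Column purification leaves that in place, whereas gentle enzymatic lysis ahead of the same column avoids it.

So my tidy gel settles little. Nor would a pilot with Tat alone, or with KFF or RXR conjugates, since those are not known to cause the shift. I have to qualify the prep with every whole conjugate we use.

I will stop treatment with RNAprotect Bacteria, pellet, and digest for 5 minutes at room temperature with 0.5 mg/mL lysozyme in TE. Next come 3.5 volumes of RLT, ethanol to 60%, and the column. Then I will run 80 ng per lane on 6% polyacrylamide with 7 M urea, looking for agreement with untreated RNA.

This behavior is only established in dilute Salmonella, and its mechanism is untested. If any lane disagrees, I will divide that culture between lysis methods, keeping the columns constant.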